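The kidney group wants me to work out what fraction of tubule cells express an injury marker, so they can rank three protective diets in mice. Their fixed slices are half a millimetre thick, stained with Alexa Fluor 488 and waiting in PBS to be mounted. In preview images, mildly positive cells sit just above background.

Any lost brightness could turn mild positives into negatives and distort the ranking. That argues against ordinary RIMS, because iohexol dims xanthene dyes like this one, and the more there is, the worse it gets. I'll drop from over 80% iohexol to 32%, rebuilding the refractive index with 25% thiodiethanol and 20% N-methylglucamine (all w/v, pH 7-8). Every slice gets six hours at 37 °C in this mixture, OPTIClear, before imaging. It still dims somewhat, and kidney evidence is thin, so I'll first confirm that borderline cells remain detectable in a spare.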